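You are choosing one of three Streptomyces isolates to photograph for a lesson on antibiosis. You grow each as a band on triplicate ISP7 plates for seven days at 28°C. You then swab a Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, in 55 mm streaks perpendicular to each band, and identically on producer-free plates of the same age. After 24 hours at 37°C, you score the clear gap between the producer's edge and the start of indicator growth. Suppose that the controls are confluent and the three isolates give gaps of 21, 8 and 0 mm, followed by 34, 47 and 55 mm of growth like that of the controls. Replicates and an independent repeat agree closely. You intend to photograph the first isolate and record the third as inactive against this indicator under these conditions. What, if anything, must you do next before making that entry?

A gap of zero could mislead me if the streak had never come close enough to test the producer, but here Klebsiella grows right up to the third isolate's edge. All 55 mm look like the control, so there is no thinning to suggest partial inhibition. On the other plates, 21 plus 34 and 8 plus 47 both make 55, which accounts for every streak along its full length.

Could the agar be deciding the result? ISP7 contains tyrosine, which some streptomycetes turn into melanin, and its glycerol and other nutrients influence which antibiotics they make. The third isolate might well be active on another medium or after a longer incubation. It might also inhibit a Gram-positive organism that lacks Klebsiella's outer membrane. Those possibilities would matter if I were calling it a nonproducer, but my entry is limited to this indicator under these conditions.

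Week-old agar could have dried or supported the indicator poorly, giving false gaps. The confluent controls on plates of the same age rule that out. An overly heavy inoculum could conceal inhibition, but mine is standardised, and the same procedure reveals both a large and a small effect from the other isolates. A chance failure of one producer band is also hard to credit when triplicates and an independent repeat agree.

For the photograph, I have to consider that a growing band consumes nutrients and can change the local pH, which producer-free plates do not reproduce. I therefore cannot name the cause of the first isolate's gap. Still, 21 mm of clearance, when another streptomycete on the same medium permits growth to its edge, is most simply read as diffusible inhibition. Identifying the substance would take more work without changing which plate best illustrates the lesson, and it has no bearing on the negative result.

I am confident that nothing more is needed. I will photograph the first isolate and record the third as inactive against this Klebsiella strain under these conditions.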